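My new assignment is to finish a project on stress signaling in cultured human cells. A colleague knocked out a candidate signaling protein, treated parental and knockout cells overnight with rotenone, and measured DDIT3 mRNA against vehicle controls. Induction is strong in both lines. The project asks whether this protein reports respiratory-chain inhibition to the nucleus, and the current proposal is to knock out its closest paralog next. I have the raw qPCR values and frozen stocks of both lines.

Before invoking a paralog, I need to know that this induction comes from blocked respiration. Rotenone can also disturb microtubules, and many stresses induce DDIT3. A second route could keep expression high even with the true relay gone.

I will compare rotenone with piericidin A and antimycin A in both lines, using doses that just block oxygen consumption and sampling early as well as late. For each, I will compute (knockout treated − knockout untreated)/(parental treated − parental untreated) from linear expression values. If retention is high only with rotenone, the candidate is implicated.

I will also give rotenone to cells lacking assembled Complex I, in medium that supports them. Their resting DDIT3 may be elevated, so I will compare against that and confirm that another stress can still raise it. Continued induction by rotenone would show an additional route.

My precedent is cyanide in one fungus, which proves nothing about these cells. If the inhibitors agree and removing Complex I abolishes the rotenone response, I will trust the original reading and consider the paralog.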